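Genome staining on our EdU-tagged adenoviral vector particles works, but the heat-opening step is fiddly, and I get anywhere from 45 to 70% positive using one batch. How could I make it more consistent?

My best bet is that the particles see a different temperature history each run. Capsid opening is steeply temperature dependent, so small differences in warming and cooling can change how much DNA the click reagents reach.

If you heat in suspension, use a thermocycler with a heated lid, thin-walled tubes and a fixed volume, such as 20 µL, then transfer straight to ice. For particles already on glass, immerse the coverslip in preheated buffer in a water bath, since contact with a dry block varies. Compare your current temperature with 3 and 6°C either side at a fixed time, and choose a setting on the plateau of percent positive where particle counts still hold up. Heat before fixing, because crosslinking hinders opening.

Next I'd suspect loss of opened particles or their DNA. Overheating can separate genomes from capsids, lowering colocalization even though opening worked. Binding particles to poly-L-lysine glass before heating helps keep the two together. Record capsids per field and DNA-only spots, as fewer capsids or more free DNA suggests you've gone too far. Use single-use aliquots in the same buffer, too, since salt, glycerol and freeze-thaw history affect stability.

The remaining candidates are the click reaction and scoring. Make ascorbate fresh, add it last and use the cocktail immediately. Single genomes are dim, so keep exposures fixed and set the threshold against heated, unlabeled vector, for example at its 99th percentile.

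To locate the variation quickly, heat three samples independently and stain them with one cocktail, then heat three together and stain them with separately made cocktails. Scatter in the first set points to heating, and in the second to staining. Include an unheated sample to reveal capsids that were already open.

A steady 70% may be your ceiling, since some particles are empty or weakly labeled. If variation persists, process comparisons together and include a reference aliquot in every run.

To avoid heating altogether, you could label a future batch with 50 µM vinyl-deoxyuridine (VdU) from 4 hours after infection until harvest, checking labeling and yield in a pilot first. Detect it with the intercalating acridine orange tetrazine AO-6MT, which stains genomes inside unopened capsids but overlaps with GFP. Ordinary tetrazine dyes won't substitute, as they react poorly with VdU in double-stranded DNA.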